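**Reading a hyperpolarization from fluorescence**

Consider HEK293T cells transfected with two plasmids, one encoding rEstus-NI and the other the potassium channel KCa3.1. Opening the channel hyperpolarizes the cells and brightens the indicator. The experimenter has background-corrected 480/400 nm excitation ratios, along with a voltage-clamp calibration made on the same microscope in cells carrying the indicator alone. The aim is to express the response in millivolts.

The existing calibration is suitable. Transferring a curve becomes unsafe when cells overexpress Kir2.1, which shrinks the response of ASAP-type indicators and moves their midpoint positive. That suppression occurs even without potassium flow, so hyperpolarization itself is no reason for concern. The channel added here is KCa3.1, which leaves this indicator's response intact.

Proceed in the ordinary way. Fit the calibration ratios with a Boltzmann curve, read off each cell's voltage before and after channel opening, and subtract the first from the second. Report values near either plateau as bounds.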